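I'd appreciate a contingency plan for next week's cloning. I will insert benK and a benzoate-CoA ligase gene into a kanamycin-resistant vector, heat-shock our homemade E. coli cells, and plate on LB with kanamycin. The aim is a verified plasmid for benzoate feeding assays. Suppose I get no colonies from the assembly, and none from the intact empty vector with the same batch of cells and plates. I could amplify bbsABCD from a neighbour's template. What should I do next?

BenK and a benzoate-CoA ligase, each clonable alone, give no correct clones together in E. coli on rich medium, even without added benzoate. In the cloning system where that is known, a larger plasmid with benzoyl-CoA-consuming enzymes can be built. But you can recognise that problem only when other plasmids transform normally.

Your intact vector carries neither gene and would also have given nothing. That points to failed transformation or selection, so the blank assembly plate says nothing about your insert. Adding bbsABCD would not repair either fault. Troubleshoot in the ordinary way.

1. Confirm the resistance marker on the vector map, then check which antibiotic went into the plates and at what concentration.

2. Streak a known kanamycin-resistant strain on one of those plates. If it fails to grow, pour a fresh batch.

3. Plate some competent cells on LB without antibiotic, before and after a mock heat shock. This shows whether they are alive and survive your handling, though living cells may still be poorly competent.

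4. Check the concentration and integrity of the control DNA, or borrow a trusted preparation.

5. Review the protocol, including thawing on ice, heat-shock temperature and timing, and recovery in antibiotic-free medium. Kanamycin selection needs that recovery period for resistance to be expressed.

6. Transform a known amount of intact plasmid into your cells and into a batch known to be good, with a no-DNA control. Calculate colonies per microgram, correcting for the fraction plated, and replace your cells if they perform poorly.

7. Once the control gives abundant colonies, repeat the assembly transformation beside it and sequence the candidates.

Should the pair then keep failing while controls and single-gene constructs succeed, move to the version with bbsABCD on the same plasmid. With two blank plates, your first job is to get the empty vector to transform.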